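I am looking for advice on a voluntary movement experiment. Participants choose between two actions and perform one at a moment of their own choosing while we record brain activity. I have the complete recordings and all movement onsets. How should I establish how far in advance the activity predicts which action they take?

Such recordings can arise from slow activity wandering through action-related states, with only occasional visits producing movement. Looking backward from movements selects those visits, creating an accuracy ramp whose length reflects relaxation time, even when forecasting is impossible.

Instead, sample past-only windows on a regular clock. Predict either action or none within several horizons, testing on held-out blocks at natural frequencies. Claim only horizons where you beat a model lacking the signal.

Compare any movement-aligned curve against simulations with matching dynamics and randomly gated actions. Permuted labels cannot represent that alternative.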